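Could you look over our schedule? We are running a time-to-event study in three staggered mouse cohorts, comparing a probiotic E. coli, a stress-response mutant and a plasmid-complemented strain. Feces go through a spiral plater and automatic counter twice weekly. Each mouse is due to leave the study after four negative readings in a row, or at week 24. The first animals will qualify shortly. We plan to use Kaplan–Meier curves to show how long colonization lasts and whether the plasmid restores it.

Please change the exit rule before any mouse leaves. Your curves will describe the end of detectable shedding. A strain can stay below the fecal limit for two to three months while gut contents hold ten or even a hundred times that limit. The complemented strain could look poorly rescued on your curves yet resemble the parent inside.

1. Keep every mouse until week 24 after its own inoculation, amending your animal protocol if needed. Collect feces immediately before necropsy.
2. From every animal, take separate contents of the proximal small intestine, ileum, cecum and colon, changing instruments between sites. These first two steps matter most.
3. Weigh, homogenize and dilute each sample, then plate it on your fecal selection medium.
4. Calculate CFU/g as colonies × dilution factor × suspension volume ÷ (plated volume × sample mass). For spiral plates, use the volume deposited in the area counted. Enter one colony to get each limit, which will be higher for nearly empty segments.
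5. Report loads and fractions positive for each segment. Compare strains with Kruskal–Wallis and Dunn's tests, checking that cohorts agree before pooling them.
6. Give separate conclusions on rescue of shedding duration, intestinal load and regional distribution. Do not read a nonsignificant difference as equivalence.
7. Match each animal's final feces to its segments. Verify colonies where they disagree, and label confirmed gut-only positives as carriage without detectable shedding. If selection depends on your plasmid, use a chromosomal marker to check for its loss.
8. Describe a strain absent from all four segments' plates as undetected at those sites and limits.

For any fecal-negative mouse removed without dissection, final carriage remains undetermined. The evidence for hidden carriage rests on one strain background, and its cause is unknown, so let step 7 show how common and how large it is with your probiotic.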